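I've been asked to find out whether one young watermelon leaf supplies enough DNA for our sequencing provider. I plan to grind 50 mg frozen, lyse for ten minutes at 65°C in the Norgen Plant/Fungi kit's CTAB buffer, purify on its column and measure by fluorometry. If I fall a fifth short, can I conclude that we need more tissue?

That would assume that a forceful treatment recovers the most. But forcing one step can provoke something that obstructs the next. In some cultured cells, a standard plasmid dose gives fewer expressing cells than a small one, probably because it rouses their defences.

My equivalent of the dose is heat, which may dissolve polysaccharides that keep DNA from binding silica. I could blame the leaf for a shortfall of my own making.

Whatever the mechanism, this kit recovers about half as much again from young watermelon leaves without heating, which could close that gap. I'll lyse in 500 µL Lysis Buffer L with 1 µL RNase A for ten minutes at 25°C, and measure that yield before requesting more tissue.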